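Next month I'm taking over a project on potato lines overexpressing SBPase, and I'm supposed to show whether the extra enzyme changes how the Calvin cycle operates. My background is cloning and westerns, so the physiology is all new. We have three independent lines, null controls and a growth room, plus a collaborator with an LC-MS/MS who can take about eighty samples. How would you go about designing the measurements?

I'd use gas exchange to find where the lines differ, then spend the LC-MS samples there. Grow eight plants per line and eight nulls in randomised blocks, from matched tubers or cuttings, and use the youngest fully expanded leaf before tuber bulking. Assay SBPase activity first, since extra protein may not be active.

Borrow a gas exchange system and an experienced user, and run light and CO2 response curves at 25°C. Extra SBPase should help most at high light and high CO2, where RuBP regeneration tends to limit photosynthesis.

For metabolites, four genotypes, eight plants and two conditions make 64 samples, leaving sixteen for a pilot, blanks, recovery spikes and pooled quality controls. Compare growth conditions with about 1,500 µmol photons per square metre per second and 1,000 ppm CO2, after 20 to 30 minutes of equilibration. Measure SBP, S7P, FBP, F6P, RuBP, 3PGA and DHAP in one randomised batch.

Practise freezing leaves in place under the light, ideally with a freeze clamp, because even seconds of shade change these pools.

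In some species much of the measured SBP lies outside the cycle, which could mask a drop. Potato may be fine, but give one pilot leaf per genotype 13CO2 for an hour. If SBP labels much less than S7P, also report the ratio using only their labelled amounts. Without this check, make sure your conclusions hold without SBP.

A lower SBP:S7P ratio with higher assimilation, tracking activity across the lines, would be convincing. A lower ratio alone suggests the enzyme works but something else limits flux. Save full 13CO2 time courses for following up your best line, as they eat samples.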